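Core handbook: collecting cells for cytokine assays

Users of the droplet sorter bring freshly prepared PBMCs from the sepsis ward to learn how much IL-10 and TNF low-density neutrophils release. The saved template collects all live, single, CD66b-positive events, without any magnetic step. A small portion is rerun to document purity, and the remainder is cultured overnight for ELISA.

Revise the template before collecting. Like CD66b beads, an inclusive CD66b gate can admit weakly positive CD14⁺CD15⁻ monocytic cells from septic blood. Rerunning that gate will still show excellent purity.

1. Always add CD14, because it exposes the second population. Complete the panel with viability dye, CD66b, CD15, CD11b, CD33 and HLA-DR. CD15 alone may resolve the subsets badly.
2. Inspect CD66b against CD14 with monocytes inside the scatter gate, so that both populations are visible.
3. Find the positive thresholds with fluorescence-minus-one controls, then split low from high by the clusters, since those controls only define background.
4. Collect CD66b-high CD14⁻ and CD66b-low CD14⁺ cells into separate tubes. This is the decisive step, because a few monocytes can dominate cytokine output.
5. Reanalyze both tubes and log each patient's proportions, as typical values are not established.
6. Culture the fractions separately and normalize to cell number, so that secretion can be assigned to its source.

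Describe earlier collections as CD66b⁺ cells that may include both lineages.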